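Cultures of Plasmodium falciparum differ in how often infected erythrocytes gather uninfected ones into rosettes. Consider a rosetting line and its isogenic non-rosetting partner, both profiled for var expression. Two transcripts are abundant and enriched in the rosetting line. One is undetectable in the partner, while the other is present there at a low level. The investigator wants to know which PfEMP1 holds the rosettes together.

Most people would pursue the exclusive transcript and accept strong surface staining as proof. However, if cells display two variants, selection enriches a passenger along with the adhesin. The passenger can be unique to the rosetting line and stain nearly every mature infected cell, while the adhesin is also weakly transcribed in the partner.

Therefore, test every abundant, enriched variant in parallel. Make each NTS-DBLα, with its adjacent CIDR as a separate comparator. Incubate uninfected erythrocytes with each protein at 100 µg/ml for an hour on ice, and measure binding by flow cytometry beside known rosetting and non-rosetting domains. Raise IgG against each NTS-DBLα, stain both lines, and test rosette disruption at 0.1–100 µg/ml for an hour at 37°C beside irrelevant IgG.

Assign the adhesin where staining, binding and disruption agree. Failure in both functional assays points to a passenger, but failed disruption alone is inconclusive.

Single-variant expression remains usual, and evidence for co-display comes from very few cultured lines. Check suspected cases by cross-adsorption and two-color staining.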